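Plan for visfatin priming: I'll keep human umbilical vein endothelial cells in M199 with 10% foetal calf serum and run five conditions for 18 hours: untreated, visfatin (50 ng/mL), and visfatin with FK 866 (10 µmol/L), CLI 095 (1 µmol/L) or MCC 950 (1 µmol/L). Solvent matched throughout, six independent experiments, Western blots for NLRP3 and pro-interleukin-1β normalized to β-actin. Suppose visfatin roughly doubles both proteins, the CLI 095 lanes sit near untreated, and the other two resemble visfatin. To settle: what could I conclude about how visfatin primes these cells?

Your interpretation rests mostly on the CLI 095 lanes, so I would first ask whether that drug could lower both proteins independently of visfatin. Without inhibitor-only lanes this isn't formally excluded, but it would have to roughly halve both, relative to actin, to cancel an intact response. CLI 095 is fairly selective for TLR4 at 1 µmol/L, and resting endothelial cells should have little ongoing TLR4 signalling to lose. Likewise, FK 866 or MCC 950 would have to raise baseline expression by just enough to conceal a blockade. Those coincidences are unlikely.

Endotoxin in the recombinant protein deserves more thought, because it would give the same inhibitor pattern, and serum supplies the soluble CD14 that helps these cells detect it. Your low dose protects you, though. At a typical specification of under 1 EU/µg, 50 ng/mL visfatin brings less than 0.05 EU/mL, or roughly 5 pg/mL of lipopolysaccharide. As a rough estimate, doubling these proteins would take tens to hundreds of pg/mL or more. Contamination is therefore an unlikely explanation with a certified lot, although an untested preparation would need an endotoxin assay and a heat-inactivated control.

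With ordinary low-endotoxin protein, you could conclude that visfatin primes these cells through TLR4-dependent signalling, raising NLRP3 and pro-interleukin-1β. The lack of effect of FK 866, at a concentration well above that needed to inhibit NAMPT, argues that visfatin's enzymatic activity is dispensable. The MCC 950 result is expected, since that drug blocks NLRP3 activation rather than its expression, and it suggests that priming does not rely on feedback from an active inflammasome. These blots would not establish direct binding to TLR4, or inflammasome activation itself, which would need a readout such as cleaved caspase-1 or mature interleukin-1β.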